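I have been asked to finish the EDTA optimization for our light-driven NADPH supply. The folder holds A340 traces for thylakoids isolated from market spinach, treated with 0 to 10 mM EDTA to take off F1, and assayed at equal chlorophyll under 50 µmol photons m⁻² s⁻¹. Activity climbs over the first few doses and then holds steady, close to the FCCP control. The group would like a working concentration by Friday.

Can I take the flat part of this curve at face value? I couldn't if EDTA were also reducing light capture. That happens with cyanobacterial membranes, whose phycobilisomes come off together with F1. In weak light, the loss offsets the gain from uncoupling, and the antennae have to be put back before doses can be compared.

But these membranes are from spinach. Plants have no phycobilisomes, and their chlorophyll-binding antennae sit within the membrane, where an EDTA wash leaves them. I have nothing to restore, and normalizing to chlorophyll is reasonable. The agreement with FCCP also fits the ordinary reading, which is that the backpressure has been relieved.

So I'll do the usual analysis. I'll subtract the dark slope from each trace, convert to NADPH using 6.22 mM⁻¹ cm⁻¹ and the path length, and divide by the chlorophyll concentration. Then I'll find the lowest EDTA dose that reliably reaches the plateau, allowing for scatter between replicates. That will be Friday's recommendation, with the FCCP rate shown beside it.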